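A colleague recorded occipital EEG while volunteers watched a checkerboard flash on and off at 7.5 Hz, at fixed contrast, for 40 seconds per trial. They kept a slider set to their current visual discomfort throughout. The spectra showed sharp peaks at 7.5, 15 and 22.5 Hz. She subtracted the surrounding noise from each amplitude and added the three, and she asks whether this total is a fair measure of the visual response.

Her total is reasonable. Continuous rating becomes a concern when a stimulus changes slowly enough, around one cycle in ten seconds, for people to follow each rise and fall by hand. Judging and moving then repeat in step with the stimulus and can add power at its harmonics. In that case, one measures the fundamental alone until a run without rating shows that the harmonics remain.

This checkerboard flashes seven and a half times a second. Discomfort drifts over many flashes, and nobody moves the slider once per flash. Activity from those adjustments is not locked to the flicker, so it has no reason to gather in narrow peaks at 15 and 22.5 Hz. Harmonics are an ordinary part of the visual response at this rate, and dropping them would discard real signal.

She should continue as planned: transform a whole number of cycles, subtract the mean amplitude of nearby bins from each peak, and sum the corrected amplitudes, using the same electrodes and harmonics for every volunteer.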